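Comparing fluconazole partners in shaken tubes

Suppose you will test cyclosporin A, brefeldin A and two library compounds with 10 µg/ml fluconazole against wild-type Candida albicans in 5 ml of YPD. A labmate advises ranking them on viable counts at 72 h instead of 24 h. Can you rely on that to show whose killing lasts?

Yes. At the doses tested, it separates partners that look alike at 24 h: cyclosporin cultures resume growth by 72 h, while brefeldin cultures stay down.

1. Plate washed cells on drug-free agar at the start and daily for three days, because late counts reveal regrowth whatever causes it.
2. Include clear tubes, because they can contain survivors.
3. Log 24 h killing separately, because it measures speed.
4. Advance the partner with the lowest 72 h count. If several are undetectable, the assay cannot separate them, so advance them all.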